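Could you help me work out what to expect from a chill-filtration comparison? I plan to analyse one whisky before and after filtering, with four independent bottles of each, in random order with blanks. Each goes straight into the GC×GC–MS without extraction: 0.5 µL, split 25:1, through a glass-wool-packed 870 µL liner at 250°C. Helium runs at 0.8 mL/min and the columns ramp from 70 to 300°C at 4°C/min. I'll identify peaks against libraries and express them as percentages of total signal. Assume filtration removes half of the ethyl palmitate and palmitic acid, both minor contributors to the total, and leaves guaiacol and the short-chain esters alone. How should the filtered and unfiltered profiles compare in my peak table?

Percentages of total signal share a denominator, so removing one component raises the share of everything else. Here that effect is small. If the two palmitate peaks together made up 2% of the signal, halving them would raise the other shares by about 1%. They would need to approach a fifth of the total to cause a 10% rise. Just integrate both groups identically, excluding the ethanol front.

The inlet might also treat the groups differently. However, 0.5 µL of whisky produces roughly 300 to 500 µL of vapour at ordinary head pressures, which fits your liner. Filtration barely changes the ethanol and water content, so discrimination against heavy compounds should be similar in both groups and cancel for any given compound.

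Adsorption of free palmitic acid cancels less reliably. Glass wool can retain a roughly fixed amount, taking a larger fraction from the weaker sample and exaggerating the decrease. This matters if the peak is near its detection limit or tails badly, which a standard and its twofold dilution would reveal. The ester is much less susceptible.

Expect ethyl palmitate and palmitic acid to fall to about half their unfiltered percentages, with the acid the noisier measurement. Guaiacol and the resolved short-chain esters should be essentially unchanged, with any slight rise probably lost in injection scatter. The percentages are not concentrations, but their filtered-to-unfiltered ratios should fairly reflect what the filter removed.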